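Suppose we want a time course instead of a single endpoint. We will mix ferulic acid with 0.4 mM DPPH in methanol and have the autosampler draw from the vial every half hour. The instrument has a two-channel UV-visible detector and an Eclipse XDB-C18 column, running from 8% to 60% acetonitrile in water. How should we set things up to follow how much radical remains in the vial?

The radical peak records what survives both the vial and the run. Water-rich, unbuffered gradients on C18 convert DPPH to its reduced form, DPPH-H. The loss varies and can erase the peak even at 1 mM, so simply plotting area against time could mislead you.

Begin with fresh DPPH alone at 0.4 mM. Run it under your gradient and under isocratic 60% acetonitrile, matching flow and injection volume. Set one channel to 517 nm for the radical and the other to 330 nm for DPPH-H. Keep acetic acid out of the eluent, because it degrades the radical.

If radical areas and radical/DPPH-H ratios agree, keep your concentration. If the gradient gives less radical and more DPPH-H, you have conversion. In that case, inject DPPH alone from 0.5 to 2.5 mM under the gradient and find where the ratio levels off, ruling out detector saturation. First try a final concentration on that plateau, say 2.5 mM if it begins at 2 mM, and repeat the comparison. Once the runs agree, measure your time course against a DPPH-only control on the same gradient.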